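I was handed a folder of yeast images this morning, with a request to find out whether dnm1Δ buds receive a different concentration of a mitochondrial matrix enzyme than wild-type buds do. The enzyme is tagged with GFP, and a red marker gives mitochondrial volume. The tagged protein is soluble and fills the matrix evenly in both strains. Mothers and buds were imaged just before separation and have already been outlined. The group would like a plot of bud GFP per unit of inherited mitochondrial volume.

Does the shape of dnm1Δ mitochondria spoil this comparison? It would if I were using aggregate retention to test fission. The mutant's nets concentrate aggregates and can hide a retention defect, so I would need tubular dnm1Δ fzo1Δ cells. This enzyme, however, is dissolved evenly throughout the matrix, and the amount inherited scales with the volume inherited. The requested normalization is sound. I will subtract background, divide each bud's total GFP by its mitochondrial volume, and compare the two existing strains across replicate cultures.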